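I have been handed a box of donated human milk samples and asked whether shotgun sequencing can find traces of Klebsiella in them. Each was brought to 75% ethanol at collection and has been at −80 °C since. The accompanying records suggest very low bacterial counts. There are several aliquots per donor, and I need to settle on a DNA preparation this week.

I should start with HostZERO host depletion, because human DNA would swamp a total extract. Ethanol might make bacteria vulnerable to the nuclease, but scarce Gram-negative cells can remain detectable. I will pellet 4 mL at 16,000 × g, drain thoroughly, resuspend in 200 µL of PBS and deplete before bead beating.

Support comes from just one species and kit, so I will first split samples with and without depletion, including unspiked milk, milk spiked before preservation and kit blanks. Depletion stays if Klebsiella reads per million rise and clearly exceed background.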